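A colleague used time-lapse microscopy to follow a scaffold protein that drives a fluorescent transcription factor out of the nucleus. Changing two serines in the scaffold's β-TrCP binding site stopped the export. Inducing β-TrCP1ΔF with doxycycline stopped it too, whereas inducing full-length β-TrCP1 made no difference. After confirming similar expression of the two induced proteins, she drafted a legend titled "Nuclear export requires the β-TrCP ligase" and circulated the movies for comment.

That title would credit the ligase with something shown only for its docking site. The substitutions remove the site and the fragment sits on it, so either could displace an unrelated export partner. Full-length receptor might simply let go sooner. That possibility is untested, but matched expression cannot exclude it. For now, the legend should read "Export requires an intact motif and is blocked by a motif-binding receptor fragment."

The most useful next step is to delete both β-TrCP1 and β-TrCP2. She should film parental, knockout and receptor-restored cells, each with wild-type scaffold, mutant scaffold or none. Within each background, she should divide the nuclear fraction with scaffold by the fraction without it.

If wild type behaves like the mutant after knockout and recovers on add-back, her title stands for these cells. If it still drives more export, the motif probably has another role.

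Continued export after siRNA would settle little. HIV-1 Vpu can counter tetherin after β-TrCP knockdown, although knockout can remove nearly all its motif-dependent activity. Findings there conflict, so she needs to check her own line.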